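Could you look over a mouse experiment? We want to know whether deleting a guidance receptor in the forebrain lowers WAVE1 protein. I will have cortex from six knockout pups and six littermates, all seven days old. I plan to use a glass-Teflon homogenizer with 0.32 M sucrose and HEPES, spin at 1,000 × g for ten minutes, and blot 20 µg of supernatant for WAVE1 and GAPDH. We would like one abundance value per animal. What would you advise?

I would make whole homogenate your main sample. The worm counterpart of WAVE1 pellets heavily during even a slow spin of detergent-free homogenate, and losing a guidance receptor can increase the pelleted share enough to imitate a twofold decrease. Whether mouse cortex does the same is not established, but keeping the material is cheap and these pups are hard to replace.

1. Homogenize each cortex at the same ratio of buffer to tissue, with the same number of strokes.
2. Mix well and withdraw an aliquot immediately. Your value for that animal will come from this tube.
3. Centrifuge the rest as planned. Collect the supernatant, measure its volume, and make the pellet up to that volume in the same buffer.
4. Heat all three samples in SDS sample buffer. If DNA makes them viscous, sonicate them, and load them without clearing.
5. Run the twelve whole homogenates at equal total protein, with exposures in the linear range, and normalize WAVE1 to GAPDH.
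6. Run each animal's homogenate, supernatant and pellet side by side at equal volumes. Do not load 20 µg of each fraction, since that would distort their proportions. The supernatant (S) and pellet (P) signals should sum to the equivalent homogenate signal.
7. Work out p = P/(P + S) for both proteins. Your original design would have multiplied the true WAVE1 ratio by (1 − p_knockout)/(1 − p_littermate), and even GAPDH bands would have given no warning.
8. Should GAPDH also move toward the pellet in one group, uneven breakage is a possibility, and more thorough homogenization is the first thing to try.

If WAVE1 is lower in the knockout whole homogenates, conclude that the deletion reduces it, whether or not its pelleted share also rises. If the totals match and only the supernatants differ, report altered sedimentation with unchanged abundance.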